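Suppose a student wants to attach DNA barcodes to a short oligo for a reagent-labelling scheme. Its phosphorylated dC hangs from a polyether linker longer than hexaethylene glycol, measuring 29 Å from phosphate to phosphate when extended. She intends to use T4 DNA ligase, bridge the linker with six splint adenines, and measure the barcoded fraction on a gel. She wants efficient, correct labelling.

Question 1. Why should she question her splint?

With dC on hexaethylene glycol, six unpaired adenines yield roughly 10 to 40 times less than six thymidines, likely because they stack and hold the junction out of reach. Her linker differs, so she should check.

Question 2. What comparison should she make?

She should test two- and six-base spacers of both thymidine and adenine, in duplicate, at 2, 6 and 20 hours. She should use 20°C, a slight excess of ligase, no more than 33 µM ATP, and mismatched control splints. Two thymidines stay if they lead with good yield and reject mismatches.

Question 3. What if two thymidines fall short?

She should screen one to eight thymidines alongside two adenines, starting near a span of 0.79 × 29 ≈ 23 Å. Assuming n stacked bases, with m = n + 1, the estimated span is √[(3.3m)² + (20 sin(17.3° × m))²] Å. Three bases give about 23 Å, so she should try three thymidines first and choose by yield and mismatch rejection.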